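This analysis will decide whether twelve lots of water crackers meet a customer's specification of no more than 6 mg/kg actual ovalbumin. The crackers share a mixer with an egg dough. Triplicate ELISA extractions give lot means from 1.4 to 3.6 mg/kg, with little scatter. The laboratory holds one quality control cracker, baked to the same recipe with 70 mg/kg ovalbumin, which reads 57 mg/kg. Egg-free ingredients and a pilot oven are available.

These readings arise when protein that has been baked into a cracker is extracted, bound by antibodies and compared with standards that never went through that bake. Only part of the protein registers, and that part can shrink as concentration falls. Recovery may be about 80% near our control's level but only about 40% near the specification. Using the control's factor could thus halve the reported content, however well the triplicates agree.

We will therefore measure recovery around 6 mg/kg.

1. **Screen the lots.** A lot fails if recovery is below its reading divided by the limit. These thresholds run from 23% to 60%, which overlaps plausible trace recoveries, so the lots will be held pending calibration.
2. **Bake references.** We will blend a dilute premix of egg powder and flour into dough, targeting 3, 6, 12 and 30 mg/kg, and bake these with a blank under production conditions.
3. **Assign true values.** Added ovalbumin mass will be divided by finished cracker mass to allow for water lost in the oven.
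4. **Measure recovery.** Each level will be extracted four times in the same runs as the lots. Recovery is the mean reading over the true value. A common factor will apply only where recovery is demonstrably constant.
5. **Convert readings.** Elsewhere, a reading y lying between reference readings y1 and y2, with true values c1 and c2, becomes c1 + (y − y1)(c2 − c1)/(y2 − y1). Lots reading below the 3 mg/kg reference will be reported as below that level, without extrapolation.
6. **Verify and decide.** A separately prepared 6 mg/kg reference will check the curve. A lot passes only if its reading is lower than this reference's by more than the measurement uncertainty.

The expected decline rests on limited evidence and may differ for our kit and crackers. Certificates will rely solely on our own calibration.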